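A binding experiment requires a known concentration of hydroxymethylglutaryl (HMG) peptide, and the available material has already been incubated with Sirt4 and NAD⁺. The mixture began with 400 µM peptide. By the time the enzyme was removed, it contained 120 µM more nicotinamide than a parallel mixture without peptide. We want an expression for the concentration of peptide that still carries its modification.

Start with the sources of nicotinamide. It leaves NAD⁺ before the acyl group leaves lysine, so it appears whether or not deacylation follows. Let P be completed deacylation, H be peptide-stimulated NAD⁺ hydrolysis and B be background.

The full mixture releases P + H + B, whereas the blank releases only B. Their difference is therefore N = P + H, with the hydrolysis term still present.

Define the coupling fraction as f = P/(P + H). Then P = fN, and for starting peptide S₀:

Remaining substrate = S₀ − fN.

With acetyl peptide, H is negligible and f approaches 1. With HMG peptide, good substrate though it is, H exceeds P and f is roughly 0.4. Here about 400 − 0.4 × 120 ≈ 350 µM remains. Subtracting N directly would give 280 µM, overstating consumption 2.5-fold.

The value 0.4 is not well established and may shift with sequence or conditions. Because a binding experiment needs an accurate concentration, quantify both peptide forms by HPLC against standards before proceeding. They should sum to S₀.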